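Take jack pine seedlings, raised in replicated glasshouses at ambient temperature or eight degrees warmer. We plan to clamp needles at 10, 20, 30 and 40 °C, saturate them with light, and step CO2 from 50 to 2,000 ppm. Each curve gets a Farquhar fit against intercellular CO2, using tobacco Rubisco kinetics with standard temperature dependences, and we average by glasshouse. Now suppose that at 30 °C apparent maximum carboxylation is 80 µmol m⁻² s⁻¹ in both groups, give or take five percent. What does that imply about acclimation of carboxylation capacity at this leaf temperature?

Apparent carboxylation capacity comes mainly from the low-CO2 part of each curve. Because both groups are compared at 30 °C, the tobacco constants are identical in both fits. They may shift the absolute value, but should scarcely affect the comparison.

The gasket does more than hold the needles: it leaves gaps around them and passes CO2 when chamber and room concentrations differ. That can bias the initial slope and merits a leak correction. With similar needle loading and fluxes, however, both groups receive nearly the same error.

The heating and illumination can also dry needles or deactivate Rubisco, particularly at 40 °C. In the listed ascending order, that exposure follows the 30 °C curve and cannot affect it.

Finally, fitting against intercellular CO2 folds mesophyll resistance into the estimate. Concealing a substantial biochemical change, say 20%, would require a sizeable, opposing change in mesophyll conductance that happened to cancel it. Nothing here suggests that, and the word apparent already acknowledges the limitation.

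The result therefore indicates no detectable acclimation of apparent carboxylation capacity per needle area at 30 °C after growth eight degrees warmer. Five percent uncertainty in each group gives roughly seven percent on their difference, so a small adjustment remains possible while a large one is unlikely. Whether the shape or optimum of the temperature response has shifted is a separate question for the curves at 10, 20 and 40 °C.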